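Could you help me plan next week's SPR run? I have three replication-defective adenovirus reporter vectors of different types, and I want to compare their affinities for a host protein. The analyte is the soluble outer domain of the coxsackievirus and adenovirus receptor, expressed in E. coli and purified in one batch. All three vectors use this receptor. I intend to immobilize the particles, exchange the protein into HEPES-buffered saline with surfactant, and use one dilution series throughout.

Your shared dilution series is suitable. A common stock needs extra care when it is plasma-derived factor X, because residual factor Xa may distort results for some adenovirus types. That material is treated with GGACK and dialyzed first. Your receptor comes from bacteria and has no source of Xa, so you can follow an ordinary kinetic plan.

1. Exchange the protein into running buffer, check for aggregates and measure its concentration.
2. Immobilize each vector at the lowest level that gives a usable signal, keeping one flow cell as a reference.
3. Run a pilot to estimate the affinities and find out whether the protein washes off unaided. If it does not, choose the mildest effective regeneration.
4. Inject at least four concentrations spanning each KD at 50 µL/min, along with buffer blanks and one duplicate.
5. Subtract the reference and blanks, fit each series globally to a 1:1 model, and divide koff by kon.

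If the duplicates agree and the residuals show no pattern, compare the constants directly.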